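This method is for validating a tagged antibiotic resistance protein before using it to follow expression under several drugs. Testing one drug from a class can make a harmful tag look harmless for that whole class. In Bacillus subtilis, a C-terminal His6 tag on the chromosomally encoded ribosome-protection protein VmlR leaves the minimum inhibitory concentration (MIC) of tiamulin unchanged, yet lowers that of retapamulin, another pleuromutilin, about eightfold. Lincomycin resistance falls about fourfold. Even so, the tagged strain stays well above the knockout in resistance, and both retapamulin and lincomycin strongly induce the protein.

The tag may disturb the protein's contact with the ribosome, or tagging may simply lower the amount of protein. Why the loss differs between drugs is unknown.

Run replicated twofold MIC series on the untagged parent, tagged strain and knockout side by side for every drug you will use, spanning from below the knockout's MIC to above the parent's. Divide parent MIC by tagged MIC to get the tag's cost, and tagged MIC by knockout MIC to get the protection retained. Where the tagged strain is intermediate, compare its transcript induction with the parent's at a few subinhibitory doses.

Retained protection alone does not establish that induction is normal. Inactive VmlR accumulates more than the active protein at a low lincomycin dose, probably because active VmlR relieves the ribosome stalling that induces it.

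If the transcript responses agree, the first thing to try is keeping the partly impaired strain as your reporter. One way to choose exposures is to run a dose series in the tagged strain itself, following growth and blotting after 30 minutes. For tagged VmlR, lincomycin induction peaks at roughly 1–5% of that strain's MIC, with nearly normal growth. Find the window separately for each drug. Compare mutants made in the tagged background with the tagged strain, or you will attribute the tag's cost to the mutation.

These sizes apply to His6-tagged VmlR in LB at 37°C. With other proteins, tags, species or media, run the inexpensive MIC comparison anyway before investing in a new construct. The parent's MICs do carry over for drugs VmlR does not protect against, such as chloramphenicol and erythromycin.

By default, keep a tagged strain that matches the parent on every intended drug, or that retains clear protection and matches its induction. If resistance approaches the knockout's, induction differs, or you need native activity from an impaired construct, try redesigning the tag and repeat the comparison.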